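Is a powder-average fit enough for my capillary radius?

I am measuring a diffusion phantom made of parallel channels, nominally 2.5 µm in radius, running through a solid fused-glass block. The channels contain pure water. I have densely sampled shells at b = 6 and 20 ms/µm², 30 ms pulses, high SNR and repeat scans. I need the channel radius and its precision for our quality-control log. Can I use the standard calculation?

The usual first choice is the spherical-mean fit, and here it is right. In tissue, you would cross-check against the spherical-variance radius, because glial processes can repeatably inflate both, usually the mean-based one more, even though variance cancels somas. Your channels run through solid glass, so there is no second water compartment.

Take y = √b times the normalized directional mean, then r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀). Use water's diffusivity at the phantom's temperature for D₀. Log that radius, and take its precision from your repeats.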